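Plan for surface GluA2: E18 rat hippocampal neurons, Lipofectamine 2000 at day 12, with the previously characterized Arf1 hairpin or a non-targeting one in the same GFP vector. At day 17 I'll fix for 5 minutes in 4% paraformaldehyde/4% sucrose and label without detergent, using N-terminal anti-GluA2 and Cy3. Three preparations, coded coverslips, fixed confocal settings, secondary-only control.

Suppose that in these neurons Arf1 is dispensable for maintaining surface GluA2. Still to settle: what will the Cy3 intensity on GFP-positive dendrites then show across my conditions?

I start with what the stain measures. The N-terminus of GluA2 is extracellular, so antibody applied without detergent should report receptors on the plasma membrane. If Arf1 is dispensable for maintaining that pool, depleting it for five days gives the signal no direct reason to change.

Could the hairpin change it by another route? Hairpins can repress unintended transcripts or burden the microRNA machinery, and neurons can respond by losing synapses. The non-targeting hairpin in the same vector shares the Lipofectamine exposure, GFP expression and general hairpin load, so those stresses should largely cancel. It does not control for sequence-specific targets, but these would have to be repressed enough to shift dendritic GluA2 noticeably, roughly by a fifth or more. With a previously characterized hairpin and no sign of toxicity described, I have no particular reason to expect that. I would want a hairpin-resistant rescue if a difference appeared, but the possibility does not change my prediction.

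I also wonder whether fixation could let antibody reach internal GluA2. Paraformaldehyde can make membranes slightly leaky, but five minutes with sucrose and no detergent is a mild treatment. Leakage would have to be substantial, and either the leakage or the internal pool would have to differ between groups, to create a false effect. That seems unlikely with identically handled coverslips.

I therefore expect essentially the same Cy3 intensity on GFP-positive dendrites with the Arf1 hairpin as with the non-targeting hairpin, giving a ratio near 1 within the scatter between preparations. Both should show punctate surface staining well above the secondary-only control, which should show only background.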